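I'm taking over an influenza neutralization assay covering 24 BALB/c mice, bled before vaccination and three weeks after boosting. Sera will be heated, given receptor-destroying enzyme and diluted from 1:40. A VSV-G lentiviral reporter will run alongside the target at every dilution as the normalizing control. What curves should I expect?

The yardstick gets the same exposure as the thing measured, so I should ask whether it can respond. If both fell together, division would conceal real activity. That can happen with ferret sera, which may neutralize VSV-G even after these treatments, making RdPro the envelope to validate first for them.

It requires a serum that inhibits the control, however. Mine come from mice, whose sera spare both envelopes, so VSV-G is a reasonable choice.

I expect VSV-G near 100% throughout, little effect of pre-immune sera on the target, and, in responders, low target infectivity that recovers with dilution. I'll subtract background, normalize as written and fit the 50% titers.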